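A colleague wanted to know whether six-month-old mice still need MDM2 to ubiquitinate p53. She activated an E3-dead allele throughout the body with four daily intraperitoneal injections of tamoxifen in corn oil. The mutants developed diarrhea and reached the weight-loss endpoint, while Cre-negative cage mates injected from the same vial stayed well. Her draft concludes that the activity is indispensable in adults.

That conclusion is premature. Tamoxifen in oil delivered into the abdomen can damage an intestine already primed for p53 activation. Her cage mates lacked that priming, so they would look healthy even if delivery were to blame. She should obtain approval to repeat the same doses under the skin in a few mice, weigh them daily and examine the gut on days 5 and 10. Allele-specific PCR should confirm recombination comparable to that in her first cohort. If equally switched mutants stay well, the apparent lethality depended on the route.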